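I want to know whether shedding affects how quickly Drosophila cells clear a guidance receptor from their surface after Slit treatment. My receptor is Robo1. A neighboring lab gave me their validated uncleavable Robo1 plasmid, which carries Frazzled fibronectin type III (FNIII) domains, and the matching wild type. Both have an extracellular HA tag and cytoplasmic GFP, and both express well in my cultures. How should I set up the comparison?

Use the plasmids you have. This swap becomes a concern when it is carried over to another receptor, which may be cut elsewhere or need the replaced domains to bind a partner. In cultured cells, for example, it leaves Robo3 cleavable while removing detectable binding to RPTP69d. You are studying Robo1, the receptor in which the design is known to block cleavage, so you have no reason to map the cut or build new mutants.

1. Confirm both plasmids by sequencing. Transfect them in parallel, adjusting the DNA amounts until expression is similar.
2. Divide each culture between Slit medium and control medium. Use one batch of Slit throughout, and sample before treatment and at several times afterward.
3. Blot a portion of each sample for GFP as your routine construct control. The cleaved fraction is fragment / (fragment + full-length receptor), and it should be clearly lower for the chimera.
4. Chill the remaining cells to halt trafficking, stain for HA without detergent, and fix them. Include untransfected cells to measure background.
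5. Image everything with identical settings. Subtract background, and divide HA signal by GFP signal for each cell. Inspect the two channels separately as well, since receptor degradation can lower both.
6. Express each ratio relative to that construct's starting value, and compare the Slit curve with its control curve. Repeat with independent transfections, treating each transfection as one replicate.

Give the most care to matching expression, because heavy overexpression can saturate trafficking and slow clearance by itself. If the chimera leaves the surface more slowly at matched levels, that supports a role for shedding, with the usual qualification that you tested a domain replacement. If the curves agree, shedding makes no detectable contribution under your conditions.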